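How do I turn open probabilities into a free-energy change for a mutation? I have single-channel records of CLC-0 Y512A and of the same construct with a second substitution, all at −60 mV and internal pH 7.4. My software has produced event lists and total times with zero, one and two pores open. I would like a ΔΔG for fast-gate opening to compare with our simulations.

Use ΔG = −RT ln[Po/(1−Po)] and subtract the background's value from the double mutant's, but clean the event lists first. Y512A continues to inactivate under your conditions, so your zero-current totals include slow-gate closures. Some are shorter than 200 ms and are easily mistaken for fast ones.

If they occupied a tenth of the time, a true Po of 0.6 would read 0.54, shifting ΔG by about 0.6 kJ/mol. A substitution that changed only inactivation could then appear to affect the fast gate.

For each construct separately, fit the initial straight part of the semilogarithmic cumulative zero-current dwell distribution to get τ₀. Drop every zero-current event longer than 5τ₀, about 50 ms for Y512A, including its share of total time. From the remaining times at each level, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

The cutoff is a convention, so report how ΔΔG moves between 4τ₀ and 10τ₀. If the occupancies still depart from (1−Po)², 2Po(1−Po) and Po², fit explicit inactivated states before quoting an energy.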